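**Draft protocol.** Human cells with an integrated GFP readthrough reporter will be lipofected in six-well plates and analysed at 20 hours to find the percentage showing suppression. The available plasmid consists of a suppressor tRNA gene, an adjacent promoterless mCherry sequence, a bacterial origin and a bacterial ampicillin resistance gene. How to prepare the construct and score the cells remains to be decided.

**Comments.** A second gene beside the one being assayed raises the question of interference between neighbours. A strongly expressed Pol II marker can cut the fraction with Pol III-dependent readthrough severalfold while looking normal itself, possibly by misdirecting the plasmid within the nucleus. That requires an active cassette on the same molecule. This mCherry has no promoter, the backbone is bacterial, and the reporter is chromosomal, so no recloning is called for.

1. Prepare transfection-grade DNA from the existing plasmid.
2. Lipofect at your usual dose, with an empty-vector well for background.
3. At 20 hours, measure GFP-positive cells as a percentage of live cells by flow cytometry.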